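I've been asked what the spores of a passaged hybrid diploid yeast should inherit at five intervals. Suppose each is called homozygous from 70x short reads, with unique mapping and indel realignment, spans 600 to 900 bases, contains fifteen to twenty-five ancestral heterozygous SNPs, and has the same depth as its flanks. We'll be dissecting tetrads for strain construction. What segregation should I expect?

Most people would ask about deletions, but the even depth argues against those.

These intervals are small exceptions picked from a genome-wide search, and enough ordinary observations will always throw up some impostors. Crystal screens suffer similarly when wandering protein loops get flagged as bound compounds. Could my tracts be false too?

In yeast, the unreliable calls rest on fewer than ten SNPs, especially two or three, probably because a few diploid genotypes can be wrong together. What matters is the number of supporting markers, however little DNA they span. Mine each have at least fifteen, under sequencing conditions where such tracts hold up in spores.

I'll expect 4:0 segregation for the retained parent at all five intervals, and plan the strain construction accordingly.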